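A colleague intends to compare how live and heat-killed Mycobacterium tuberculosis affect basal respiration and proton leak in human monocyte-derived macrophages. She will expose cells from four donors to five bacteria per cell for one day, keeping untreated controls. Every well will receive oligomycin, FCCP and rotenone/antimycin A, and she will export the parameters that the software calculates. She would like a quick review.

The plan needs one change. With this live infection, wells that have had FCCP consume more oxygen after rotenone/antimycin A than they did at baseline. The software will treat that inflated rate as background and return negative basal respiration and proton leak, spoiling the comparison with killed bacteria.

For every donor and treatment, she should add matched wells given only oligomycin and then rotenone/antimycin A. Subtracting their final rate from baseline gives basal respiration, and subtracting it from the post-oligomycin rate gives leak. She should go ahead once those wells are on the plate map.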